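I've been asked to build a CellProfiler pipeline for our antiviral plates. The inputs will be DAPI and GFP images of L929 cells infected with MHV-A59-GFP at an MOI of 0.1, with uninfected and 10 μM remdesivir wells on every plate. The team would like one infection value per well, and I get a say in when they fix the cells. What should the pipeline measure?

A GFP threshold alone will miss the syncytia that have no green signal, so I need a branch that uses only DAPI. I'll segment nuclei, merge tightly packed neighbors, and retain clusters over 40 μm across. I'll export their count with GFP area and cell number, and request fixation near the GFP peak at 20–24 hours.

The outlines should agree with my eye, uninfected wells should be nearly empty of hits, and remdesivir should bring counts toward that level. Since dark clusters have never been properly tallied, I'll compare them in infected and density-matched uninfected wells.

For one value, I can try the nuclei in either a GFP region or a syncytium, counted once, divided by all nuclei. That score is untried and needs validating against viral antigen staining.

Why would a syncytium be dark? Most likely its cells are dying and rapidly losing GFP, while their nuclei still stain.

I'll keep the branch if dark clusters are common and infection-specific, retune it if uninfected wells have as many, and use GFP with nuclear counts if they're rare.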